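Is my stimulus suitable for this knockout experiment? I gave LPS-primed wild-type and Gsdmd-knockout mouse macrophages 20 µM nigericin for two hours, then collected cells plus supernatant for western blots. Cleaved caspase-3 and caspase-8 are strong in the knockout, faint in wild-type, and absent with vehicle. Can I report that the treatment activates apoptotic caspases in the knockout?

Your readout is a blot, so nigericin is fine and you can report that. Trouble arises when these knockouts are classified by shape, because nigericin can make them look necrotic despite active apoptotic caspases, probably through osmotic swelling. For imaging, you would choose 5 mM ATP and time caspase-3/7 reporter onset against membrane leakage, as pyroptotic cells also become positive. Labs differ on that swelling, so test it if you ever score morphology. Swelling doesn't undermine your cleavage bands. Quantify them against your loading control across replicates as usual.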